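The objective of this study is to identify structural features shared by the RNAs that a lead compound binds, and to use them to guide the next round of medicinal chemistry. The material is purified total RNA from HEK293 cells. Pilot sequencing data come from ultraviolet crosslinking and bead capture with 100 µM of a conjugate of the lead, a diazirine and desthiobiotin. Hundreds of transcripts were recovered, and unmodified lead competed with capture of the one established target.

Feature discovery will not use the pilot list. A tag carried through irradiation can add widespread nonspecific capture, so any shared features might describe the preferences of desthiobiotin or its linker while true targets go undetected. Competition at one target does not exclude this.

The bound set will instead be generated with an alkyne-bearing diazirine probe, to which desthiobiotin azide will be clicked after crosslinking. Input amounts will allow for losing approximately half the material. A matched probe omitting the lead will undergo identical processing.

Because the rationale derives from one bacterial ligand–RNA pair, sequencing will depend on an RT-qPCR check. Between 10 and 100 µM, we will select the concentration that maximises target recovery relative to two unrelated RNAs. The control must yield almost nothing, and competitor must leave the unrelated RNAs unaffected.

Triplicate rRNA-depleted libraries will be tested against that control, with initial thresholds of log₂ fold change above 0.5 and adjusted p below 0.05. Only hits subsequently confirmed by competition will enter the structural analysis.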